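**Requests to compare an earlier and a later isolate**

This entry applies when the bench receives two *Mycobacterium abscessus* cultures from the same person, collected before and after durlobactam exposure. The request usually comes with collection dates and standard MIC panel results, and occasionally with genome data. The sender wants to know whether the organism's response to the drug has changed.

1. Use agar dilution even if the broth MICs match. Resistance from PonA1 loss can exceed a sixteenfold rise on agar yet remain within one dilution in broth.
2. Pour 7H10 into 48-well plates with twofold durlobactam steps spanning 1 to 128 mg/L or higher, to capture large shifts. Add drug-free growth controls.
3. Apply 15 µL spots at OD600 0.05, testing both cultures and a susceptible reference together to keep conditions equal.
4. After five days at 37 °C, find the lowest concentration that blocks visible growth. Validate temperature and scoring in advance for consistency. The type strain should be around 8 mg/L.
5. Calculate later MIC ÷ earlier MIC. Flag values of four or above that recur independently, since a doubling may be noise.
6. Sequence flagged pairs to check relatedness and *ponA1*. A normal gene does not overrule the MIC.
7. Until agar results arrive, report that broth cannot exclude resistance.

The cutoff has no clinical validation. Support comes from one strain background, so log both formats to check local agreement.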